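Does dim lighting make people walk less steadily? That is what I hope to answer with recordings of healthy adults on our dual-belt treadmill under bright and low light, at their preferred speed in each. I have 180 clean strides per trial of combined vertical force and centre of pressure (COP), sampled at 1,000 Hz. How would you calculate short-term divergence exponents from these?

Force-plate signals stop diverging rapidly at quite different times: vertical force after some 0.5–0.75 stride, mediolateral COP after 1.5–2 strides, and anteroposterior COP later than either. Cycle length won't forecast that order, and fitting everything over one stride overshoots the first bend while falling short of the others.

Work from each curve's size instead. Spline your 180 unfiltered strides to 200 points apiece. Embed each signal at its first mutual information minimum, in about five dimensions, confirmed by false nearest neighbours. Pair closest points across cycles and plot their mean natural log separation until it levels out. Subtract the starting value, call the peak R, and fit from the first arrival at 0.1R to the first arrival at 0.9R. That slope, per stride, is what you compare between lighting levels, with speed tested as a covariate.

Support for those timings is thin, so look at your fitted lines and try shifting the limits and curve length. Avoid this rule if most of R accumulates slowly, and add traditional step or stride fits when comparing with other laboratories.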